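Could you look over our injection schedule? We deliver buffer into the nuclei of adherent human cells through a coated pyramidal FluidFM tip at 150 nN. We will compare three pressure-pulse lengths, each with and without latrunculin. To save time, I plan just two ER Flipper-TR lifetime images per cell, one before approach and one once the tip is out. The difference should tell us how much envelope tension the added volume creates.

Your two images would combine indentation, injection and probably a further stress from pulling out. After a pyramid withdraws, envelope and ER lifetimes tend to exceed their in-contact values, even with antifouling coating and no injection. You could mistake that for a volume effect.

1. Change to a sharpened cylinder (1 µm aperture, 50° bevel). It avoids the extra rise and loads more locally, so an actin effect is less likely to be hidden. If the pyramid must stay, compare it with a similarly stiff cylinder.
2. Add images throughout the hold, including before and after the pulse, then immediately after exit and five minutes later. Use one hold duration and retraction speed for all pulse lengths.
3. For envelope, ER and contact site separately, subtract the last in-contact lifetime from the first retracted one. Report this apart from the change across the pulse.
4. Include zero-pulse cells, untouched cells for drift and continuously indented cells for creep.

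Pilot this first, because the evidence is narrow and the dye senses tension only through lipid packing.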